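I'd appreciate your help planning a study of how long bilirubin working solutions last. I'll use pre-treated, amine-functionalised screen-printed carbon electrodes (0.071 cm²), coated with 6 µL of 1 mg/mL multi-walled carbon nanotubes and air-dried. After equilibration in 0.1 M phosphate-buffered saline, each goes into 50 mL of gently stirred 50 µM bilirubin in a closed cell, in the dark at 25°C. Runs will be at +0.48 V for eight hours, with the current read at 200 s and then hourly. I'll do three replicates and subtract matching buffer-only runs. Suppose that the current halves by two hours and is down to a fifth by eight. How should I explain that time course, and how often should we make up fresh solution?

That decline most likely reflects electrode fouling, and you can't set a replacement schedule from it.

Oxidising bilirubin produces biliverdin and further products that adsorb on carbon and build a blocking film. Hours of continuous oxidation can readily give a steep fall followed by a slower tail, even in an unchanged solution. Your buffer runs form no such film, so subtraction won't correct it, and all three replicates will foul alike.

Consumption by the electrode is too small to explain it. You have 2.5 µmol of bilirubin, equivalent to about 0.5 C, so a current of roughly 1 µA would use only about 6% in eight hours. Air oxidation and aggregation can cause real losses in the dark, but this trace can't separate those from fouling.

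Instead, store the solution under your working conditions and measure an aliquot at each time point for 200 s on a fresh electrode, checking absorbance near 440 nm too. Replace solutions at the time when loss exceeds your tolerance, say 5%. Until you have that curve, prepare them just before use.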